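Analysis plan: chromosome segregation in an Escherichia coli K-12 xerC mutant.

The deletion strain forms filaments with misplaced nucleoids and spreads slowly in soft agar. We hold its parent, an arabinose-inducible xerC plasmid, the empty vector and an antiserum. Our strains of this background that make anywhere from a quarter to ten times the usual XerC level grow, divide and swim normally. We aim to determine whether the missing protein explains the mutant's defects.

The usual first step is to supply the gene on a plasmid, confirm expression and look for recovery, and we will do exactly that. This test can mislead when both shortage and excess of a protein cause defects. Such sensitivity probably explains why Pseudomonas aeruginosa parB mutants can remain defective with an added copy, even at normal-looking ParA and ParB levels, and need their native locus restored. Our cells tolerate a fortyfold range of XerC, so imprecise dosage within that range will not conceal rescue.

1. We will sequence the plasmid insert, then introduce the plasmid and the empty vector separately into parent and mutant, giving four strains.

2. We will grow three independent transformants of each in the same medium, with identical antibiotic and inducer concentrations.

3. We will blot for XerC and use an induction level that puts expression inside the tolerated range.

4. We will measure doubling times, fix exponential cells at matched density and stain their DNA with DAPI.

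5. We will score coded slides for filaments, misplaced nucleoids and anucleate cells. About 1,000 cells will reveal a defect of a few percent, and we will count at least 5,000 per strain before claiming full rescue. If an abnormality never appears among N cells, we will report a 95% upper bound of about 3/N.

6. We will measure spreading in soft agar separately, because better growth does not establish recovery of movement.

If the xerC plasmid returns the mutant to parental values while the empty vector does not, we will attribute the defects to loss of XerC. That conclusion will need no repair of the chromosomal locus. If a trait persists despite suitable expression, we will examine effects on neighboring genes and look for a second mutation.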